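When laboratory E. coli attaches a foreign sugar chain to very little carrier protein, it is tempting to blame the introduced enzymes. Yet remnants of the host's own surface-sugar pathway can be responsible, possibly by competing for precursors. Deleting them can greatly improve attachment.

Similarly, stock ceh-17 mutant worms sleep about as much as normal worms around moulting, so the gene looks dispensable. Crossing away their background reveals a sleep deficit. Each time, the strain's history is misread as the effect of a deliberate change.

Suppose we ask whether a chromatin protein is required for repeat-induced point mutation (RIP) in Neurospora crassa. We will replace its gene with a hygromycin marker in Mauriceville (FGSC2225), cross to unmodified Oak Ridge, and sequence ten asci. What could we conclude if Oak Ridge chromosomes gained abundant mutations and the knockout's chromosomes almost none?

The knockout and its comparator differ in their whole ancestry, so an old defect could masquerade as a new phenotype.

| Stock | Intended test | Unintended contribution |
|---|---|---|
| E. coli | Foreign pathway | Interfering genes |
| Worm | ceh-17 loss | Masking background |
| Mauriceville | Chromatin gene loss | Little RIP to begin with |

Whereas the worm's background hides a requirement, this one would invent one.

The last entry cannot be deduced from the others and must be learned. Unmodified Mauriceville is largely RIP-deficient, probably because of a natural rid mutation. Even opposite a proficient partner, it acquires roughly 5 mutations per cycle, compared with roughly 135 in proficient strains. The supposed result therefore says nothing about the protein. Check rid in each starting parent, confirm each genome's activity in a pilot cross, and make the deletion in a proficient strain. Compare it with that same strain unmodified.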